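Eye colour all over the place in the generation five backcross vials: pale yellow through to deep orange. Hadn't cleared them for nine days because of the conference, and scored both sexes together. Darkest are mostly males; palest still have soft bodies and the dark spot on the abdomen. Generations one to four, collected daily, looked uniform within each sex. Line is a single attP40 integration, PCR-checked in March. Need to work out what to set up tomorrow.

This is almost certainly just age and sex, so I can carry on with the backcross. Mini-white eyes darken over the first few days, males are usually darker, and the soft, pale flies with the meconium spot have only just eclosed.

1. Tomorrow morning I'll clear the vials completely, then collect virgins with coloured eyes within eight hours at 25°C. The accumulated females will mostly have mated with their brothers.
2. I'll cross five to ten virgins per vial to males from the backcross stock. If too few emerge, carrier males crossed to stock virgins will do, at the cost of one round of recombination.
3. I'll keep some pale flies for four or five days and compare them within each sex. Only if distinct colour classes persist at matched age will I repeat the PCR.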